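Anyone building a gut model would expect that each ingredient must be harmless alone before it can be combined with others. But in static, oxygen-poor cultures, bile can wreck an intestinal lining that survives when resident bacteria are present too. The reason is unknown. Notice, though, that simplifying a system can remove a defence you never knew it had.

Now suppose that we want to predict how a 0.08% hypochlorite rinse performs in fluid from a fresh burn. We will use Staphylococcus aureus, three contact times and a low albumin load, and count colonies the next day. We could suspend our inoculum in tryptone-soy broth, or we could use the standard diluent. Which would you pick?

Ask what each simplification leaves out. Our staphylococci face chlorine as that lining faced bile, and their missing companion is exudate. Its protein breakdown products probably exhaust chlorine more readily than whole albumin can. Standard diluent supplies few such fragments, so we would claim several logs more killing than equally diluted acute exudate allows.

You cannot repair this simply by piling in protein. Albumin with red cells can suppress killing too far, because chlorine's performance depends more on which material is present than on the protein total.

So take the broth, made with 15 grams of casein peptone, five of soy peptone and five of salt per litre. Mix one part suspension with one part albumin at 3 g/L, wait two minutes, and add eight parts rinse. You finish with 2 g/L peptone and 0.3 g/L albumin, a better likeness of acute exudate, which you should still check against your burn fluid.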